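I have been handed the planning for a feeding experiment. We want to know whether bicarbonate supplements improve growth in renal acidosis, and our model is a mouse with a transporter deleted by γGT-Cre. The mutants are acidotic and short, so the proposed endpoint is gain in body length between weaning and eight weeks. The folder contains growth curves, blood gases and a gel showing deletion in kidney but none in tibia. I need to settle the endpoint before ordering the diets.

Body length is mostly backbone, and that gel has no backbone on it. γGT-Cre can recombine in spine while sparing limb bones, which have a different embryonic origin. If these mice are short because their vertebrae formed badly, bicarbonate could correct the acidosis and still appear to fail. I will run excision PCR on spine from several mutants, score newborn tails, and radiograph both genotypes for wedging or fusion. Spinal deletion would not prove local harm, but it would make body length doubtful, and I would use tibial length instead.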